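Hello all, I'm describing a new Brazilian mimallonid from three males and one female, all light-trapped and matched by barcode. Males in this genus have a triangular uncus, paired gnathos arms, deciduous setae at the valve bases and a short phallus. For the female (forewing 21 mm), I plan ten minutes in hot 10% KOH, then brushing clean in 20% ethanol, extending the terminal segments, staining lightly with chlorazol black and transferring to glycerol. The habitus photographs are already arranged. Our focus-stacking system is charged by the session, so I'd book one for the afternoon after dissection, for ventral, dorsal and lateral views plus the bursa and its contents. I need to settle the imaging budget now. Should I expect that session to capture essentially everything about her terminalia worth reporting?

The cuticular characters should come through well. Ten minutes in hot 10% KOH is ordinary treatment for a moth of this size, light chlorazol black reveals membranes, and glycerol allows all three views without flattening. Association with the males is already supported by barcodes, and the habitus is covered. KOH will digest soft contents of the bursa, but any signum or other cuticular material inside should remain for the planned photographs.

The remaining question is whether anything informative could disappear before the session begins. Males of this genus have deciduous setae at the valve bases, and readily shed setae in that position could be left on the female during copulation. A light-trapped female may well have mated. Any setae carried into the bursa should survive and be recorded with its contents, but any lodged around the ostium or between the terminal segments would have no sockets holding them there. Maceration, brushing and extension could remove them, and in the dish they would look much like ordinary loose vestiture.

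Such transfer is only an inference from the male anatomy, and this female may carry nothing. However, she is the only specimen, and the position of a deposit could not be recovered after cleaning. That justifies a few minutes of inspection, though not a second paid session in advance.

The session can be expected, with good confidence, to capture her own anatomy, but cannot be relied on to record material attached externally. Budget for the single session, and before the abdomen goes into KOH, examine and photograph its undisturbed tip under the dissecting microscope, for which a phone at the eyepiece will serve. If tufts or a plug are present, lift them off once their position is recorded and keep them for stacking that afternoon beside setae from a male.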